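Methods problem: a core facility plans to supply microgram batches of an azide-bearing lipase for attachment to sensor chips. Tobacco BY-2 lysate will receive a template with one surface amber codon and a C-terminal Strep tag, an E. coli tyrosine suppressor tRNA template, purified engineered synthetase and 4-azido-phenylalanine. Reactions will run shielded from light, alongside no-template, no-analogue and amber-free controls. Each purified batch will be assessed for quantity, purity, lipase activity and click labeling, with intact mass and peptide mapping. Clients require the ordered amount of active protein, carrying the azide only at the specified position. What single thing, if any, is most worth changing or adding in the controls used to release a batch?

We can start with what could reach the client's tube. Termination at the amber codon may be common, but those chains lack the C-terminal Strep tag and should be lost during purification. Any lysate esterase that survives purification will appear in the no-template control, while comparing specific activity with the amber-free enzyme reveals damage from the substitution.

Next we consider full-length protein without an azide. Natural readthrough or charging of the suppressor with tyrosine could produce it, and the no-analogue reaction tests both. In the actual batch, tyrosine would lower the mass by 25 Da, and reduction of the azide to an amine, which darkness does not prevent, would lower it by 26 Da. On a lipase of perhaps 35 kDa, we can distinguish either from the intended product by intact mass. Peptide mapping separates the two, and click labeling tests whether the handle works.

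Could we have azides elsewhere? The E. coli pair is largely orthogonal to plant cytosolic translation, although a lysate may contain bacterial-type tRNAs from organelles. If we suppose fifteen tyrosines with 1% substitution each, about 14% of molecules would carry an extra azide. That would give a visible heavier species and click signal in the amber-free protein, which receives the same analogue and synthetase. At 0.01% per site we might miss it, but only about one molecule in 700 would be affected, too few to matter for ordinary chip attachment.

Finally, we need enough material for testing. One microgram is about 30 pmol at that mass, and mass spectrometry and fluorescence assays generally need picomoles to tens of picomoles. Testing takes a real share of a small preparation, but is feasible, and the quantity assay exposes any shortfall before shipment.

Each failure large enough to affect a client already meets a control or measurement that should reveal it. We can release batches using the controls as they stand.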